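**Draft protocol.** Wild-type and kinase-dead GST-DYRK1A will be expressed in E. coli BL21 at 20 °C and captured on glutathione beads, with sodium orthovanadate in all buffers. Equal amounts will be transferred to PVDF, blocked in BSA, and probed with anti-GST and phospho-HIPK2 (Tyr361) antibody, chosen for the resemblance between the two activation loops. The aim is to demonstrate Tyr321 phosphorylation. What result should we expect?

**Comments.** Phosphate loss during purification would be most readers' first concern, but the vanadate already guards against tyrosine phosphatases.

The weaker point is that the control is much broader than the conclusion. Disabling an enzyme erases all of its products, so a selective probe and a promiscuous one yield the same picture.

Expect a band in wild type and none in the dead mutant. That will indicate tyrosine autophosphorylation, but labelling it "pTyr321" may overstate how much comes from the activation loop.

Resemblance between loops is no protection, and neither is earlier use: this antibody also detects DYRK1A-Y321F made in bacteria, probably by binding other self-phosphorylated tyrosines. The evidence is qualitative, so the off-site fraction is unknown. Tyr321 phosphorylation is established independently, but to demonstrate it in this preparation, revise as follows.

1. Express Y321F under the same conditions as the other two proteins.
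2. Probe all three with the proposed antibody, alternative candidates and a general phosphotyrosine antibody.
3. Use the kinase-dead lane as background and divide by the GST signal, omitting ratios where GST is near background.
4. Treat any antibody that detects Y321F as not site-specific. Don't subtract that band from wild type, because the mutation can also change activity.
5. Where the Y321F band disappears, verify that the mutant still autophosphorylates elsewhere.
6. If doubt remains, map the residue by tandem mass spectrometry.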